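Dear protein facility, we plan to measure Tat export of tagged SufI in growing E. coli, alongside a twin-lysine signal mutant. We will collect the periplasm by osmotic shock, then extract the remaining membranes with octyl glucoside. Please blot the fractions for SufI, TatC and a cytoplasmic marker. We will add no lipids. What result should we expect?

Dear colleagues, lysis masquerading as export is the usual concern, but your cytoplasmic marker will expose it.

Detergent extraction also caught my eye, because a molecule parted from its companions can seem inert. A nanobody that binds paired histones, for instance, can ignore either one alone. Tat rebuilt from octyl glucoside extracts lacks enough of the glycolipid MPIase. It needs MPIase and diacylglycerol fused in, at about 5% of phospholipid each, and is scored by protease-protected precursor because cleavage may fail.

For that problem to arise, however, the machinery must be asked to work after being dismantled. Yours does its work in living cells, and you collect the product before any detergent arrives. MPIase and leader peptidase are both in place during export.

Expect mature SufI in the periplasm, little or no mutant there, and TatC in the extract. Send the samples as planned.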